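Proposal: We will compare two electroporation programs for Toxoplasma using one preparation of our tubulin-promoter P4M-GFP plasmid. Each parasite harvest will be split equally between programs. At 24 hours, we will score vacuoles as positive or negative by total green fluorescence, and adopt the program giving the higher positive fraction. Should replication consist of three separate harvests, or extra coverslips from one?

Review: Variation in parasite fitness is the obvious concern, but splitting each harvest gives both programs the same starting material.

I also paused over a reporter that binds a functioning component of live cells, since such tools can manufacture the appearance they record. Strongly expressed P4M does this, probably by trapping PtdIns4P. It produces a bright apical cluster of small vesicles bearing dense granule cargo, readily mistaken for the Golgi. To mislead, however, that cluster has to be read as native anatomy or affect the quantity being scored.

You ask only whether a vacuole expresses the plasmid. Clusters may well form, but a positive vacuole is positive wherever its fluorescence sits, growth remains normal, and both programs deliver the same construct.

Keep the plasmid. Use three harvests on separate days, since extra coverslips only resample one electroporation, and compare the positive fractions within each harvest.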